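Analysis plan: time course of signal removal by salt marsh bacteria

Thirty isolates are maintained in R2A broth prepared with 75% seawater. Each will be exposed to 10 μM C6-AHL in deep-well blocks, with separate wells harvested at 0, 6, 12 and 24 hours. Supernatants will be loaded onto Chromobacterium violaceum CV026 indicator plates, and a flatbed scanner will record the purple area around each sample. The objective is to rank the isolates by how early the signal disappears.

The exposure will take place in phosphate-buffered saline (PBS), with seawater R2A used only for growth. This medium can abolish the CV026 response within a day without any cells. Curves obtained in it could therefore fall for every isolate, and neither extra time points nor precise imaging would make them evidence of degradation.

For each well, 0.5 mL of turbid culture will be centrifuged at 7,000 × g for 5 minutes. The pellet will be drained, washed once, and resuspended in 0.5 mL of PBS containing 10 μM C6-AHL. Blocks will shake at 30°C. Every harvest will include cell-free PBS with and without AHL, and indicator plates will be scanned after 24 hours at 30°C.

A sample will enter the analysis only if its pH is below 7.5 and the matching AHL control is clearly purple. Halo area will be divided by that control's area, and isolates will be ordered by the first harvest with no halo. Leading candidates will undergo heat-killed controls and mass spectrometry. Ranks will describe washed cells only, because pelleting removes previously secreted enzymes.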